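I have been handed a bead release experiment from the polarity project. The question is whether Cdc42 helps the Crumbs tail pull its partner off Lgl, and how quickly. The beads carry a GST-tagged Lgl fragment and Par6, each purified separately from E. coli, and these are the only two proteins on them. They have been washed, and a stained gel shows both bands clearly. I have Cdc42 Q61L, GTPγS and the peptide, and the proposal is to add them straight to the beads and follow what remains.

My first thought is whether washing has removed something that the regulators normally act on. That is a concern when aPKC–Par6 is stalled on Lgl. The kinase probably retains ADP in cells, yet behaves as largely empty once isolated. Added ATP then frees it quickly without help, and Mg-ADP has to be restored before the regulators' contribution shows.

These beads hold only Lgl and Par6, both made in bacteria. There is no kinase, so there is no ADP to lose and no phosphorylation to drive release. I am measuring ordinary dissociation of a binding partner, and an ADP incubation would restore nothing. The proposal is right as it stands.

1. I will divide the washed beads equally in Tris-buffered saline with magnesium, which Cdc42 needs to hold its nucleotide, and keep all tubes at one temperature.
2. I will set aside a zero sample and start four reactions: buffer, Cdc42, peptide, and both together. Each gets the same GTPγS and the same amount of peptide solvent.
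3. I will sample over a broad span at first, perhaps 1, 3, 10 and 30 minutes, then adjust the times to cover the decay.
4. At each time I will separate the beads promptly, give them one quick wash, and add loading buffer. Handling must be identical because a weak partner can come off during the wash.
5. I will quantify Par6 relative to the Lgl band, within the stain's linear range, and divide by the zero value.
6. If the decay looks exponential, I will fit F(t) = P + (1 − P)exp(−kt), where P is the fraction that stays bound, and compare initial rates, k(1 − P), across independent repeats.

The buffer tube gives me spontaneous loss, and the single additions show whether the pair does more than their separate effects would predict. My conclusion will apply to Par6 leaving this fragment, since the assay says nothing direct about the kinase-containing complex.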